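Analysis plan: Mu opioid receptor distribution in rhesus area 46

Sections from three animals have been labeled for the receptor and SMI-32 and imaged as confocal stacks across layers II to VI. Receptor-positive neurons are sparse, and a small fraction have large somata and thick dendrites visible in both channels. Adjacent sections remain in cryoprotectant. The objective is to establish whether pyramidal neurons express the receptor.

Double labeling can arise from pyramidal neurons or from large multipolar neurons, probably interneurons, whose dendrites also bind SMI-32. A receptor confined to interneurons could therefore produce these images despite flawless antibody controls. Support for this possibility is qualitative and its frequency is unknown, so we will check it in our own tissue.

Until then, these cells will be recorded as "large SMI-32-positive neurons of undetermined type," with no provisional pyramidal assignment.

We will first note whether obvious pyramidal neurons lack the receptor. Two tests will then decide classification. Each double-labeled dendrite will be traced to its soma and the cell scored as pyramidal, with a dominant pia-directed apical dendrite, or multipolar, with comparable radiating dendrites. Isolated processes will remain unclassified. Adjacent sections will be stained for receptor and neurogranin with the same receptor antibody and protocol, confirming that the large cells remain visible.

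Pyramidal shape plus neurogranin overlap will establish pyramidal expression. Multipolar shape without overlap will indicate probable interneurons, and conflicts will be reported as unresolved. "GABAergic" will require direct labeling, such as GAD67.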